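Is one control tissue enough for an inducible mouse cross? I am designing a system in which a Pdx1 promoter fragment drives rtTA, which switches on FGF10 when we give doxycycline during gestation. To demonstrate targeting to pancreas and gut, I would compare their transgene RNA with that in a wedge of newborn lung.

No. When the roughly 4.5 kb Pdx1 promoter drives FGF10 directly, it acts in lung as well, causing malformations in about half of founder embryos, occasionally confined to one lobe. Your inducible design may differ, but needs checking.

Take several induced embryos at early and late prenatal stages. Perform transgene-specific RT-PCR on every subdivision of lung and other foregut organs, against no-RT reactions and nontransgenic littermates. Localize any signal and regard that organ as exposed. Consistent negatives still allow exposure to secreted protein. Replace the wedge with this survey before claiming restricted expression.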